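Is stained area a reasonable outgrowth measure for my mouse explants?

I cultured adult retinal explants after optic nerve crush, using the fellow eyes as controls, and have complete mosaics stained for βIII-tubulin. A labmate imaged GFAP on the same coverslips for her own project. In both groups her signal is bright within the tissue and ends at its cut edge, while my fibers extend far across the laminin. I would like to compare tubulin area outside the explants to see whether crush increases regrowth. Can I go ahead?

Yes, area is suitable for these cultures. It causes trouble when Müller cells and astrocytes leave the explant, as they do especially after ischemia. Some carry βIII-tubulin and get scored as outgrowth, and then you have to count GFAP-negative axons crossing a set distance instead.

Your labmate's images settle that question. The bright tissue shows that the GFAP stain worked, and the empty surroundings in both groups show that glia contribute negligibly to the region you will measure. That observation is what justifies area, more than your choice of injury model.

Hide the group labels, trace each explant, and exclude its interior. Use the same background correction and threshold throughout, then record the tubulin-positive area around the full perimeter, keeping explant sizes comparable. Individual pieces vary a lot, so take the mean of roughly five to eight attached ones for each retina. Then run a paired comparison of crushed and fellow eyes, with the mouse as your unit. You can describe the outcome as axon outgrowth in vitro.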